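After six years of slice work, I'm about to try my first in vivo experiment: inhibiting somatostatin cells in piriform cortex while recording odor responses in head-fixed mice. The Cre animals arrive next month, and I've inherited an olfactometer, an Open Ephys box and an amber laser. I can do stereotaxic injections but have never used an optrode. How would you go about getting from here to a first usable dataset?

I'd aim first for one mouse in which you can show odor responses and light suppression at the same site, and learn the recording on wild types while the virus expresses. Allow about three months.

When the Cre mice arrive, inject a Cre-dependent ArchT or eNpHR3.0 AAV, both suited to amber light, at about 300 nL per site. Anterior piriform is roughly 1.5 to 2 mm anterior, 2.2 to 2.8 mm lateral and 3.5 to 4 mm deep, but confirm with dye. Include fluorophore-only controls, fit headplates and wait three to four weeks.

Meanwhile, check odor timing with a photoionization detector, and feed valve, laser and respiration signals into Open Ephys. Respiration is essential because you'll align responses to the first inhalation. Buy a 32 or 64 channel silicon optrode with the fiber ending about 200 microns above the top sites. Tetrodes glued to a fiber are cheaper for practice, but yield fewer units.

Habituate mice for three to five days and make the craniotomy the day before recording. Coat the probe with DiI, lower it at about 2 microns per second near the target, and look for the dense, respiration-locked firing of layer 2. Let it settle for 30 minutes.

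Start with six odors plus a blank, presented for one second every 20 seconds, with 15 light and 15 control trials each, randomly interleaved. Set the power beforehand with brief pulses, working up from well below 1 mW at the tip until spontaneous firing clearly rises. Use that level, starting 200 ms before the odor and ramping off afterward to limit rebound. Add light-only trials and a masking light.

Removing too much inhibition may leave cortex persistently bursty, spoiling control trials too. This varies between labs and may not apply to piriform, so compare spontaneous activity and odor responses before any light, after calibration and at the end.

Expect only a few directly suppressed units, with more neighbors increasing their firing. Light can produce artifacts at onset and offset, so test the optrode in saline first. Sort the data and check histology from that first mouse before recording the rest, since a missed layer is easy to correct at that stage.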